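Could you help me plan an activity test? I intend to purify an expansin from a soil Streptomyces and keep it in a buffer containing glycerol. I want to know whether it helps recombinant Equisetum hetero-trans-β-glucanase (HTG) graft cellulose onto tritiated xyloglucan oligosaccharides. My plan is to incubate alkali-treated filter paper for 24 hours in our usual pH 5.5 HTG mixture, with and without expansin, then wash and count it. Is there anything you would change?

Your single pH is what catches my eye, because 5.5 is where a working expansin can appear inactive. Bacillus subtilis EXLX1 in clarified E. coli lysate stimulates Equisetum HTG most at pH 4.5, moderately at 6–6.8, and barely if at all at HTG's optimum of 5.5. The cause is unknown. Your protein is both different and purified, so treat that pattern as a reason to check its pH response.

Set up expansin, its glycerol-containing storage buffer and plain reaction buffer at each of pH 4.5, 5.5 and 6. The storage buffer is your matched control and keeps a glycerol effect from being mistaken for activity. Crude material would need empty-vector lysate instead. Put bovine serum albumin in all the tubes to account for general protein effects, and confirm each pH in a scaled-up mock mixture.

Use triplicates and subtract inactive-HTG blanks, then divide expansin counts by storage-buffer counts. Should nothing stimulate, check both proteins' activity. Adopt the pH at which your expansin most clearly and reproducibly beats its control.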